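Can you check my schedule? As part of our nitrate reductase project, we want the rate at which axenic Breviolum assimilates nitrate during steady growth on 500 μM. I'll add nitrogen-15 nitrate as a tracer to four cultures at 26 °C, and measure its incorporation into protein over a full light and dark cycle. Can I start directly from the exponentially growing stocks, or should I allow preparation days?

Studying a pathway in comfortably supplied cells can cause trouble when the readout is the quantity of an enzyme, since very little may be doing the work. Your stocks could well give a blank nitrate reductase western, and getting a dependable band would mean starving them and restoring nitrate in the light.

But you're measuring labelled product. Nitrogen that reaches protein is counted however few enzyme molecules handled it, so an invisible band can't change your answer. Starvation would also replace the steady state that you want to describe.

Start directly from the stocks. Take an unlabelled sample from each, add the tracer, and collect through the cycle as planned, treating the four cultures as your replicates.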